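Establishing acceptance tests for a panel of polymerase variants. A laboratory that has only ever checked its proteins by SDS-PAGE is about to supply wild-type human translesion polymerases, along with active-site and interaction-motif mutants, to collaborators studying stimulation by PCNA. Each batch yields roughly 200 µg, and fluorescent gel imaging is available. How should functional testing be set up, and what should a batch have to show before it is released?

I would use two tests: primer extension without PCNA to establish catalytic activity, then stimulation by loaded PCNA. Run both beside a frozen wild-type reference batch. Together they need only a few micrograms.

For basal activity, anneal a 5′ fluorescent primer to a 40 to 50 nucleotide template. Start with 20 nM DNA, 0.2 to 20 nM polymerase and 100 µM each dNTP in 25 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl₂, 1 mM DTT and 0.1 mg/mL BSA. Sample over 2 to 10 minutes at 37 °C, resolve on 15% urea gels, and calculate specific activity where under 30% of primer is extended. Include a 30 minute incubation without dNTPs to reveal nucleases.

For stimulation, use 5 nM primed M13, since PCNA slides off unblocked oligonucleotides. Add saturating RPA (roughly 1.2 µM), 10 nM RFC, 1 mM ATP and 8 mM total MgCl₂, with and without 50 nM PCNA trimer. Keep polymerase limiting, with enough basal signal to reveal a decrease, and try 100 to 150 mM salt if stimulation is weak.

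Every batch should have a verified construct sequence, about 90% purity and under 5% primer degradation. Wild type should be within twofold of reference activity and reproducibly stimulated. Catalytically dead mutants should show under 1% activity, tested at high concentration to expose contaminating polymerase, and retain DNA or PCNA binding as evidence of folding. Interaction-motif mutants should have basal activity within twofold of wild type. Report their stimulation without requiring its loss, because motifs can be redundant. Partially active mutants should match an independent prep. Treat these limits as provisional until three wild-type batches show your normal scatter.

Do not reject Polη lacking both internal PCNA-binding motifs (PIP1 and PIP3) because PCNA reduces its extension. The loaded clamp probably obstructs the primer end. With all three PIP boxes gone, monoubiquitinated PCNA also inhibits, despite an intact ubiquitin-binding domain. The decrease may vary with conditions, so check that it needs RFC and tell collaborators what to expect.

Test a thawed aliquot, since that is what collaborators receive, and ship single-use aliquots on dry ice with the gels, concentration and buffer composition. Use fresh resin for dead mutants to prevent wild-type carryover, and get intact masses if possible, because SDS-PAGE will not catch swapped point mutants.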